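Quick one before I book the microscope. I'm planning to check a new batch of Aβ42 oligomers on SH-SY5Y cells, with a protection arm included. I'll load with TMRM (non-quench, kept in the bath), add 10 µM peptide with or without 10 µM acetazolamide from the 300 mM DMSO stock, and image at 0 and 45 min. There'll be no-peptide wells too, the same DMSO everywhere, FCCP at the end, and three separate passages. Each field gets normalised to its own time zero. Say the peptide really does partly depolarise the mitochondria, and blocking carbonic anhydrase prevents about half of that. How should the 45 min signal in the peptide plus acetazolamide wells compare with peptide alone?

The signal begins as TMRM in the bath, which crosses the plasma membrane and then accumulates in mitochondria according to their potential. Some sticks to plastic, some is pumped out and some bleaches, but the bath replenishes it, two exposures cost little, and the no-peptide wells reveal shared drift. Provided loading has plateaued before time zero and the additions keep TMRM constant, depolarisation sends dye back out and fluorescence falls. In non-quench mode, there is no dequenching rise to confuse the direction.

Acetazolamide could conceivably alter that distribution independently of carbonic anhydrase, by carrying protons or interfering with the dye. To imitate half protection, it would have to shift the signal by half as much as the peptide does. That is unlikely at 10 µM: it is a polar weak acid, a poor protonophore, and does not absorb at TMRM wavelengths. The amount is also negligible beside the medium's buffer. The 30,000-fold dilution, best made through an intermediate, leaves it well dissolved and contributes only about 0.003% DMSO, which is matched anyway.

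The retained dye then becomes a number. Dividing by time zero removes differences in cell number and loading, while FCCP shows the residual signal that does not depend on mitochondrial potential. Accumulation is exponential in voltage, so half the millivolt loss need not mean exactly half the fluorescence loss. For a partial depolarisation, the discrepancy is small. As a rough illustration, a 14 mV loss leaves 0.60 of the signal and a 7 mV loss leaves 0.77, against an arithmetic midpoint of 0.80.

At 45 minutes, the peptide plus acetazolamide wells should therefore be brighter than peptide alone, roughly halfway back to the no-peptide wells, with all three above the FCCP floor. The microscope can be booked for the plan as it stands.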